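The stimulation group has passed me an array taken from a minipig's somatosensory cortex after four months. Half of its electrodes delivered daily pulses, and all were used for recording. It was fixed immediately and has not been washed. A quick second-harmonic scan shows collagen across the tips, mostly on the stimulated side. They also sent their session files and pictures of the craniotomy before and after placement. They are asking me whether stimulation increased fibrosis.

I could compare collagen between the halves, but one flap of pia pulled off during removal could create the entire difference. Normal pia gives a second-harmonic signal too. Erasing its vessels would still leave the membrane, and those vessels are my best means of identifying it.

Before anyone washes the device, I will tile stacks over all of it and inspect side projections to see what sits at the base, along the shanks, and on the tips.

The decisive job is the overlay. I will draw the vessel paths looking straight at the tips, then flip the drawing, since the surgeon saw the opposite side. The picture after placement tells me where to put the grid on the picture before placement. If my drawing follows the pig's original surface vessels, that tissue includes pia. There is little evidence on how reliable such matching is, so I will also displace and rotate the drawing to make sure agreement deteriorates.

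A match raises another question: were they stimulating through tips that never entered cortex? I will pull up waveforms for exactly those electrodes. Large spikes would argue that the tips were inside and the membrane moved at explantation. I need the last sessions as well, because meningeal growth might have raised the array over time. With poor signals, I cannot say.

Finding pia does not rule out scar. Fixation was prompt, so I can stain nuclei and look for densely cellular collagen spreading down from the base without obvious vessels. I will treat that as suggestive only.

My table will describe adherent tissue on each electrode as pial, probably fibrotic, or unresolved. I will compare the halves without counting pia as fibrosis, once including unresolved electrodes and once omitting them. If I find no traceable vessels, I will report collagen-rich tissue whose source and location in the living animal are unknown.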